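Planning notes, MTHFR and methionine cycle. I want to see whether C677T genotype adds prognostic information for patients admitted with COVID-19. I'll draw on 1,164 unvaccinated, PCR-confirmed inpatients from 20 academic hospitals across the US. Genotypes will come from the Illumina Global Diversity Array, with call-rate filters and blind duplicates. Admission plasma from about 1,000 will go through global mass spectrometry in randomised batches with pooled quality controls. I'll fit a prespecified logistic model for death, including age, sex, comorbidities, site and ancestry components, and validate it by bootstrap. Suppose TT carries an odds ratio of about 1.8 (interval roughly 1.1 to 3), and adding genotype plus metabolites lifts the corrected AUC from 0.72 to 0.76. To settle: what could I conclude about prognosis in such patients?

I could conclude that TT genotype is associated with higher odds of death in unvaccinated US inpatients like these, and that genotype plus metabolites modestly improves prediction over the clinical model.

The model is prespecified and adjusts for ancestry and site, which matters because T allele frequency varies between populations. The interval excludes 1, although it spans a slight effect to a tripling of the odds. Bootstrap correction accounts for optimism, so the 0.04 AUC gain is a fair internal estimate, to be reported with its interval. That gain belongs to genotype and metabolites together; genotype's share comes from comparing models with and without it. Clinical use would follow external validation.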